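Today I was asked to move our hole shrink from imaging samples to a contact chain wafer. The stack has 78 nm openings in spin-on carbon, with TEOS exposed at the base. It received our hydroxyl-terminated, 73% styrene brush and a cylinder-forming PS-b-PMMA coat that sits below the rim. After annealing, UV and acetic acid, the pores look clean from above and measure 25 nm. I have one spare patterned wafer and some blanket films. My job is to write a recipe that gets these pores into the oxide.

The obvious starting point is a quick oxygen flash to remove a few nanometers of brush. That only works if the pore reaches the brush, and nothing I have shows that it does.

I can't infer wetting from the styrene fraction, because I have two materials. The carbon could be PS-wetting while the TEOS still prefers PMMA. That sounds helpful for anchoring the cylinder, but within PS-wetting walls the floor takes its own sheet of PMMA blocks. Their PS halves accumulate overhead, and the cylinder ends on them. Acetic acid leaves this plug behind, so I could face tens of nanometers of polymer.

First, I'll cleave blanket carbon and TEOS, graft half the pieces exactly as the wafer was grafted, and leave the rest bare.

Second, I'll apply lamellar PS-b-PMMA at 1.25 L0, where L0 is its period, then anneal and look under the optical microscope. Symmetric wetting favors whole periods and asymmetric wetting favors half-integer ones. With PS uppermost, I should therefore see islands on PS-wetting pieces and holes on PMMA-wetting ones. A hot anneal makes the top nearly neutral, so bare oxide will show me what PMMA wetting looks like.

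Third, I'll compare wall and floor. PS-wetting carbon over PMMA-wetting oxide means I should expect the plug. A neutral or PS-wetting floor might largely remove it, though the support is only computational and I'd have to section a sample to know. I have no prediction for PMMA-wetting walls.

Fourth, I'll send the developed spare for cross-sectional TEM. The polymer thickness under the pore is the number that sets my recipe, and it holds only for this geometry, fill and graft.

Fifth, I'll divide that thickness by our in-hole directional oxygen etch rate, add overetch, and make sure enough mask remains for the fluorocarbon step.

Last, I'll run both etches, strip, and see whether the oxide holes are open and still near 25 nm.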